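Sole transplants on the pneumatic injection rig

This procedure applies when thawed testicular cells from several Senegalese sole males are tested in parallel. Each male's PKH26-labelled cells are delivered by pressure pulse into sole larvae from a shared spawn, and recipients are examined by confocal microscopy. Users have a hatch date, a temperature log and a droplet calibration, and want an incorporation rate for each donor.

1. Book the rig for the start of metamorphosis, about day 10 after hatching at 22 °C. Expect around one recipient in four to incorporate cells. Younger larvae seem attractive for their immature immunity, but injecting much earlier or later can more than halve the yield for every donor.
2. Inspect the spawn daily, because cooler water delays development. Take larvae near 5.2 mm, including those whose eye has begun to move, and leave settled ones.
3. Share these evenly among donors, so that a stage difference cannot pass for a donor difference.
4. Immobilise larvae for one minute in seawater containing 75 mg/L MS-222. Pulse about 13 nL into the peritoneal cavity through a ground 40–60 µm tip.
5. Hold replicate groups near 20 °C with uninjected siblings, which show natural losses and autofluorescence.
6. After three weeks, divide larvae with gonadal label by larvae imaged, and record survival separately. Label alone does not establish future donor gametes.

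The best day is only loosely known, so test neighbouring days when cells allow.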